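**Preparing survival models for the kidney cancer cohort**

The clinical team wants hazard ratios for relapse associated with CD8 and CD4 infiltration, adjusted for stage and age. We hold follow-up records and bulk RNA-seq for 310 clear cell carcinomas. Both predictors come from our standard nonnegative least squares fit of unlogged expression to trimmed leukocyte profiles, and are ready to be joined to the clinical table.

1. Check the predictors' correlation first. At r ≤ -0.3, opposing hazards could reflect extreme tumor transcripts that escape reference trimming and dominate squared error, trading CD4 against CD8.
2. In that case, collect each carcinoma's highest remaining signature gene and drop them all, cohort-wide and from the references, to remove their leverage.
3. Re-estimate, repeating until r > -0.3, and model relapse with these values. Pool the subsets if markers run out or anticorrelation persists.
4. Disclose dropped genes and both correlations, and check stained sections, because meeting this rough cutoff validates nothing.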